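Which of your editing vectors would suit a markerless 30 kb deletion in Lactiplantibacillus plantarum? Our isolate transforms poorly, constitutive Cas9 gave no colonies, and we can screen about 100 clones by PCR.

I don't have vectors to supply, but I'd choose a single plasmid carrying inducible Cas9, the guide and the repair template. One transformant is then enough, because you can grow it up before cutting. Your blank plates probably reflect poor delivery combined with lethal cutting.

A pSIP backbone with sakacin P induction is a sensible base, provided the empty vector transforms your isolate. Use 1 kb arms and build two or three guide versions. Grow transformants for a few passages, induce with about 25 ng/mL peptide, and plate with inducer and 5 to 10 µg/mL erythromycin.

There are two good alternatives:

- If leaky Cas9 still prevents transformation, try a D10A nickase system such as pLCNICK, although it was developed for L. casei and smaller deletions.
- If recombination is limiting, integrate a temperature-sensitive pG+host donor first, then use Cas9 to select the second crossover.

To improve delivery, use glycine-grown cells and compare ordinary plasmid with DNA from dam/dcm-negative E. coli, which transforms some isolates far better.

Check the region for essential genes and antitoxins before building. Screen 24 clones first, using primers outside the arms plus an internal pair to catch mixtures. Restreak positives, cure the plasmid without antibiotic and sequence the junction.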